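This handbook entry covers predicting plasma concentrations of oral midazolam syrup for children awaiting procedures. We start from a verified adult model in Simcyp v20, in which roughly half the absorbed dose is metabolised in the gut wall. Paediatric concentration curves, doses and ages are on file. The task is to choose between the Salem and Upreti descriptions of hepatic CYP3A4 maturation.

1. Record the intestinal CYP3A4 settings after selecting each liver profile. Salem defaults to a maturing gut and Upreti to no intestinal ontogeny, so simply switching profiles changes two organs.
2. Run each liver profile with three explicitly entered gut curves: maturing, flat, and Upreti's hepatic parameters copied across. Hold CYP3A5 ontogeny fixed. This step matters most, because too little gut activity inflates exposure and can discredit a sound liver function.
3. Export both organs' abundances, gut escape fraction (Fg) and clearance by age to verify the edits. Extra enzyme should lower AUC.
4. Calculate FE = predicted/observed for AUC, Cmax and any troughs. Bias is 10^mean(log10 FE). Because opposite errors cancel, also calculate 10^mean(|log10 FE|), where up to 2 is acceptable and up to 1.25 is good.
5. Regress FE on age, since averages hide trends. Prefer low error and a near-zero slope. If the better liver profile changes with the gut curve, report hepatic maturation as unidentifiable.

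Support for Upreti in both organs is thin and comes from tacrolimus. Results differ between labs, so test it against our midazolam curves.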